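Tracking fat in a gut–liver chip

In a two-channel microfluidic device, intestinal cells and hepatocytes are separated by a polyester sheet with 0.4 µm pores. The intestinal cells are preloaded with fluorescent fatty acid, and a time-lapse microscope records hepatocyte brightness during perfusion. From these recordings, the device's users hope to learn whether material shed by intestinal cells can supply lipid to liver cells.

The sheet acts as a sieve, just as a culture insert does. Albumin and small particles fit through, while large vesicles and droplets may be excluded. Dim hepatocytes therefore cannot rule out delivery by shed material.

Pair the chip with a transfer that bypasses every membrane, including inline filters. Grow labeled, rinsed donors in a dish of dye-free medium for about 24 hours. Clear this conditioned medium at 300 × g for five minutes, retaining buoyant lipid and verifying that donors are absent. Pipette it, fresh and unfiltered, onto hepatocytes at the chip's cell ratio. Collect confocal stacks at 6 and 24 hours, using the last rinse as a carryover control.

Uptake here establishes delivery without contact. If the chip misses it, carrier size is one candidate, but perfusion also changes dose. Test the same medium after 0.4 µm filtration, and calculate the loss from background-corrected intensities as 1 − (filtered / unfiltered). Size exclusion has little direct support, so check adsorption with albumin-bound probe and image isolated particles before assigning a mechanism.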